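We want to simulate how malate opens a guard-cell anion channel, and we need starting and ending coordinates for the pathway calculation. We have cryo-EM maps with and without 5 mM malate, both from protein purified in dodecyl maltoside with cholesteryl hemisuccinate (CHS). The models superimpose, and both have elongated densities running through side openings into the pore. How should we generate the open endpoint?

Most people would apply a simulated voltage and wait for opening. That assumes the starting model represents the malate-bound channel, so consider how it arose.

CHS accumulates in the micelle. Its sterol can lodge in a side opening, placing its succinate on the arginines that normally bind malate. Even abundant malate may then fail to displace it. Both samples could therefore contain the same CHS-bound, lipid-plugged channel, and your calculation would describe escape from a purification artifact.

It follows that the endpoints need new data. Repurify without CHS from solubilization onward, and freeze grids with and without malate. Because plugs can be asymmetric and backbones nearly identical, classify on the pore and side openings without symmetry. Calculate each class's pore radius with and without modeled lipids, remembering that bare chloride needs about 1.8 Å.

If an unplugged, malate-bound class appears, simulate it under voltage, since it may need further rearrangement to conduct. The evidence for CHS trapping is limited, so if removal changes nothing, pursue structures in bilayers and under voltage.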